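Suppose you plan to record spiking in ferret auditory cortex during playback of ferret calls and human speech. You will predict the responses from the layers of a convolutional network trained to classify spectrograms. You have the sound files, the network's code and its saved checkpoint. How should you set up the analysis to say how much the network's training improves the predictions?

**Where the scores come from.** Each sound produces spike counts in the animal and activations in the network. A fitted regression maps activations to counts and is scored on held-out sounds. Even random filters carry useful sound information, so the value of training must be measured against an untrained network.

**What can go wrong.** Shuffling trained weights looks like an easy way to get one. However, in a cochleagram-input ResNet50 predicting squirrel monkey multi-unit activity, shuffling gives poorer predictions than re-initializing, particularly for vocalizations, and so exaggerates the gain. The penalty isn't established in ferrets or other architectures. Treat it as a risk here.

**What to do.**

1. Create the same architecture with its default initialization. Load no trained weights, biases or normalization statistics.
2. Keep fixed preprocessing unchanged, and use several seeds to be safe.
3. Fit the same cross-validated, time-lagged ridge regression to each trained and re-initialized layer.
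4. Report trained minus re-initialized scores separately for calls and speech.
5. Include a linear spectrogram model. A strong choice in monkeys has 211 cochlear filters over 50 to 8000 Hz, 87.5% overlap and downsampling to 20 Hz. Check that this range suits your sounds. Log-scale the amplitudes if you use a mel spectrogram.

**If you want to retain shuffling.** On each stimulus set, apply that regression to the network's input and every layer of both controls, with a few seeds. If early re-initialized layers fall far below the input score, first inspect preprocessing, activations and regularization, although a shortfall alone does not prove a fault. Then compare the controls. This tells you whether the choice matters without identifying a cause. Keep shuffling only if they agree within seed variation at every reported layer for both sound sets. Otherwise, use the re-initialized control.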